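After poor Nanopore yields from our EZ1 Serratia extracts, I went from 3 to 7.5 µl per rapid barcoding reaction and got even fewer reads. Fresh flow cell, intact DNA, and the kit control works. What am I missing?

My best bet is that the EZ1 elution buffer is inhibiting the transposase, so adding more extract added more inhibitor. The working control clears the kit, and DNA can look intact while carrying inhibitors. I'd use at most 2 µl of extract and make up the volume with nuclease-free water (5.5 µl for a 7.5 µl input), even if you miss the target mass.

These are the causes I'd consider, in order:

1. Buffer carryover is the likeliest, possibly through its sodium azide. Put the eluate on a magnet and transfer it off any residual particles, then dilute as above. With SQK-RBK004, about 125 ng can be enough to close a chromosome. If 2 µl gives far less, do a 1× AMPure cleanup with two 80% ethanol washes. Elute in nuclease-free water or 10 mM Tris at pH 8, avoiding EDTA because the transposase needs magnesium, and requantify. EZ1 buffer itself lowers A260/230, so a low ratio alone doesn't call for cleanup.

2. The DNA input may be wrong. Too much leaves relatively few tagged ends, while NanoDrop readings inflated by RNA can hide too little. Measure by Qubit and don't exceed your protocol's amount, typically 400 ng in 7.5 µl for SQK-RBK004 or 200 ng in 10 µl for the current kit. If the extract is viscous, dilute and mix it thoroughly first.

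3. Serratia's nuclease is less likely with intact DNA, but any that survived could become active once magnesium is added. Incubate an aliquot in a magnesium-containing restriction buffer for 30 minutes at 37 °C and run a gel. If it smears, re-extract from washed cells with a thorough proteinase K digestion.

The 2 µl limit is uncertain and may differ with newer kits. To check it and separate the first two causes, barcode 1, 2 and 7.5 µl of one extract, plus cleaned DNA matching the mass in 7.5 µl, alongside control DNA with and without some eluate added. Give each its own barcode, sequence for an hour, and compare yields, counting only control reads in the spiked sample. If the eluate suppresses the control and cleanup rescues your sample, you have inhibition. If the control is unaffected and only the smaller inputs work, it was the input amount.

Should dilution and cleanup fail, re-extract from fewer cells with a column or high molecular weight kit, or switch to native ligation barcoding, which avoids the transposase.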